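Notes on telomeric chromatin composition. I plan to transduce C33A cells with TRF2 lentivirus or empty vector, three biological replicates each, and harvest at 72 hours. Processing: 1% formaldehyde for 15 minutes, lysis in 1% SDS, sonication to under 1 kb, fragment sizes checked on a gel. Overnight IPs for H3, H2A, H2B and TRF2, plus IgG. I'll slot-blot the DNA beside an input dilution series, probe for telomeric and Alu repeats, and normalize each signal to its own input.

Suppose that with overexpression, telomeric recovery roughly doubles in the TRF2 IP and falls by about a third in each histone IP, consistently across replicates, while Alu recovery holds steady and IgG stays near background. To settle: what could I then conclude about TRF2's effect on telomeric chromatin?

Your readout is the fraction of telomeric DNA recovered with each protein, so the first thing to consider is whether extra TRF2 could hide histones from the antibodies without removing them. Crosslinked protein can obscure an epitope, but your chromatin is denatured in SDS and sheared, and masking would have to reduce recovery by about the same amount for three different histones. That is less likely than a real reduction in histone contact with the DNA. Steady Alu recovery also argues against a general difference in fixation or IP efficiency.

TRF2 overexpression can also shorten telomeres. However, each sample's own input corrects for the amount of telomeric DNA present, and the dilution series lets you confirm that the signals are in the linear range. Shortening would have to change the composition of the remaining chromatin substantially to explain a one-third drop, which is unlikely within 72 hours of transduction.

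Fragment size could matter too, because shorter pieces carry fewer histones and are recovered less readily, and a stained gel shows bulk DNA rather than telomeres. This would require a marked, telomere-specific increase in shearing with TRF2, and nothing you describe suggests one. Blotting your sizing gel with the telomeric probe would check it cheaply.

You could therefore conclude that overexpression increases TRF2 binding at telomeres and reduces core histone occupancy there, with no comparable change at Alu repeats. Because H3 falls along with H2A and H2B, the likeliest reading is fewer nucleosomes per length of telomeric DNA, rather than selective loss of H2A–H2B dimers. Report the effect as about a one-third reduction in histone ChIP recovery, since recovery need not scale exactly with nucleosome number. The experiment leaves open whether the nucleosomes are more widely spaced or missing in patches, and whether TRF2 displaces them directly or acts through replication or remodelling.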